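Timing the loss of fluorescent cargo from the Golgi, the cell's dispatch centre, is supposed to show which proteins export needs. But disable a sorting protein and the cargo may leave almost on schedule, slipping out through tubules that apparently skip the sorting.

Drug testers meet something similar. Fosmidomycin stops malaria parasites from making certain essential lipids, but looks weaker in human plasma, from which they collect a replacement. In both cases a working blockade is undercut by a detour.

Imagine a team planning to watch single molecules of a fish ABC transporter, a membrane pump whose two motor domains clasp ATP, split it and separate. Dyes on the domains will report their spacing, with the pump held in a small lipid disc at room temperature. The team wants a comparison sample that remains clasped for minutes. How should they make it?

Holding anything in place means accounting for every exit, since traffic takes whichever is left. The customary mutation, catalytic glutamate to glutamine, stops ATP splitting. But the domains can also just let go, their equivalent of the tubules or the borrowed lipid, so a supposedly locked sample may keep opening. In the bovine pump MRP1, mutant and normal protein both reopen after about 30 seconds. In another, TmrAB, the mutant holds for many minutes.

A closed structure can't say which kind the fish pump is. The team should try both the mutant and normal protein treated with 1 mM vanadate, which can jam the pump after splitting but leaves some pumps mostly open. With ATP and substrate saturating, they should measure how many molecules are closed and for how long, accepting only a sample that clearly outlasts the untreated pump.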